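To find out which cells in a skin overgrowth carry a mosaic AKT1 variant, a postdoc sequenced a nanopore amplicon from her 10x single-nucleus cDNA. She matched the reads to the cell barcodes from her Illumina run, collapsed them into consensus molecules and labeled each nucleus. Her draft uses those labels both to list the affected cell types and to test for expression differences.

Those two jobs need different calls, because barcode matching plus consensus can greatly inflate mutant counts. She should genotype again using only molecules whose barcode and UMI also occur together in the Illumina reads for AKT1. Her list of affected types should come solely from this stricter set. The original, larger set should serve only for comparing expression within those types, with directions checked against strict calls. If a surprising lineage stays mutant, she should test its DNA before discarding it, just as one would for the contested microglia of cortical dysplasia.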